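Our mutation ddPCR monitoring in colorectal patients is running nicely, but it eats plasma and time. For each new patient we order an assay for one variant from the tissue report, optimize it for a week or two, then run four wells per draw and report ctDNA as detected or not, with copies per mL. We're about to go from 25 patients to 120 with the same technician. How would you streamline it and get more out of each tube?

I'd stop treating every patient as a new assay project, since that will save more time than anything else.

1. Stock validated assays for recurrent variants. KRAS codons 12 and 13, BRAF V600E and the common NRAS, PIK3CA and TP53 hotspots should cover over half your patients. Choose clonal variants, and order custom assays, often for APC, as soon as the tissue report arrives.
2. Replace optimization with one acceptance plate. Use standard conditions, typically 900 nM primers and 250 nM probes, with diluted tumor DNA, wild-type DNA and water. Run a temperature gradient only for failures. Include the patient's buffy coat to exclude clonal hematopoiesis, and build up enough wild-type wells to set each assay's false-positive threshold.
3. Put the same DNA into fewer wells. Extract about 4 mL of plasma, elute in 25–30 µL and use a 4× supermix if your platform supports it. Two wells will then take nearly all of it, and typical yields are far from saturating the droplets. Compare this with your four-well method on about 20 samples first.
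4. Track two variants in the same well where you can. This roughly doubles the mutant targets per tube, which matters most after surgery, though the combination needs its own background check.
5. Batch the work. Extract on fixed days, automate with magnetic beads if possible, group patients by assay to share controls, and script the reports from exported counts.
6. Report more from the data you already have. Add allele fraction, confidence intervals and total cfDNA from the wild-type counts. Give each negative its own detection limit, because 3,000 copies tested only supports about 0.1%. Call one or two droplets equivocal and request an early redraw.

Word negatives as "variant not detected", since plasma can occasionally carry substantial tumor DNA while the tracked variant reads negative. If a negative conflicts with imaging or CEA, try another variant or low-pass sequencing on a few nanograms held back. Low-pass estimates sometimes plateau near 5%, so look for values clearly above those of healthy and known low-burden samples, and compare the copy number profile with the tissue.

If custom assays still swamp your technician, send patients without a hotspot for a fixed UMI panel. For postoperative residual disease, an outsourced tumor-informed assay tracking 16 or more variants is more sensitive. Make the changes on your current 25 before enrollment climbs.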